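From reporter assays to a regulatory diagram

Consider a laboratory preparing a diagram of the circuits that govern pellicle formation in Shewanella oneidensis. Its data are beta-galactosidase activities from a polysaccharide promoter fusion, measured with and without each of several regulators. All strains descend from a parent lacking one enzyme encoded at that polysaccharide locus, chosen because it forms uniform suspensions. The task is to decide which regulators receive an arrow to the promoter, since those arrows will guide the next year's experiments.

The usual approach draws an arrow wherever a mutant differs from its parent, but this assumes that the shared enzyme deletion has no influence on the comparison. Interrupting matrix synthesis can change a promoter's dependence on a regulator without removing any known regulatory gene. A convincing arrow may thus represent an effect that is nearly absent from a real pellicle. Each proposed connection should be tested as follows.

First, place the same reporter in four genotypes: wild type, regulator mutant, enzyme mutant and double mutant. The two with intact synthesis determine whether the arrow belongs in the diagram. This choice matters more than any later statistical refinement.

Second, culture the four in parallel under pellicle-forming conditions, because regulation can differ between standing and shaken cultures.

Third, homogenize each culture in its entirety and verify agreement among aliquots, as aggregates introduce errors of their own. Activity in Miller units equals 1000 × (A420 − 1.75 × A550) / (minutes × milliliters assayed × OD600). Where aggregates resist dispersal, lyse thoroughly and normalize the whole set to protein in the assayed lysates.

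Fourth, express the regulator's effect in each background as a ratio and as a difference. In a two-way ANOVA of log activity, the interaction term tests whether the ratios are unequal.

Fifth, classify the connection. Matching effects support the arrow and permit use of the nonclumping strains under those conditions. An effect restricted to the enzyme mutant calls for independent reconstruction to rule out secondary mutations. If it survives, record it as background dependent and leave it out of the normal circuit.

Sixth, when the intact pair shows little response, survey other matrix components by deletion and reporter assay. A polysaccharide may be structurally essential without being an important transcriptional target.

Support for this precaution rests on a single regulator and promoter, and feedback or stress from blocked synthesis remains an unproven explanation. The four-genotype comparison establishes whether, and in which direction, another system is affected.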